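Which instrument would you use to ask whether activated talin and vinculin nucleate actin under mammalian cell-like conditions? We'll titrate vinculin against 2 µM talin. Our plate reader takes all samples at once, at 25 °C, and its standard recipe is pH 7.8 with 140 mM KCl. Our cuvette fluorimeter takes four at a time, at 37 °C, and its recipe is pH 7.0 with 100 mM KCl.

Look past throughput to how much of the cell each recipe imitates. The first matches a single property, and where several properties counterbalance, that can tip a reaction further from its native behaviour. Salt screens electrostatic binding, while warmth and lower pH probably compensate by generating more actin nuclei. The plate reader would likely give you a well-replicated false negative.

For this pair, raising only KCl abolishes detectable nucleation by 75 mM at 20 °C and pH 7.8, whereas your second recipe supports strong activity. Use the fluorimeter. Adjust the pH at 37 °C, prewarm the mixture, and divide each maximum slope by that of actin alone in identical conditions. Verify the complex separately at 25 mM KCl, pH 7.8 and 20 °C. If the warm run is positive, step KCl toward 150 mM with temperature and pH fixed, since activity above 100 mM is unestablished.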